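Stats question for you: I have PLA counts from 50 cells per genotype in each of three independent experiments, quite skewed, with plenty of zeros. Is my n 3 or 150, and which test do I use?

Your n is 3. Cells within an experiment share a culture and a staining run, so treating them as 150 independent replicates would make your p value misleadingly small.

For two genotypes run side by side, I'd calculate the mean dots per cell for each genotype in each experiment, zeros included, then run a paired t test on the logs of those means. Averaging 50 cells takes care of much of the skew, pairing accounts for day-to-day variation, and logs suit effects that are fold changes. With more genotypes, use ANOVA with experiment as a block, followed by Dunnett's comparisons against wild type. Avoid rank tests here, because a two-sided Wilcoxon on three pairs can never give p below 0.25.

If you need to adjust for cell size, or an entire sample averages zero, use a negative binomial mixed model on the raw counts, with genotype fixed and random effects for experiment and sample within experiment. It usually handles the zeros without a zero-inflation term, although its p values can be optimistic with only three experiments.

Report the fold change with its 95% confidence interval, and plot the cells faintly, coloured by experiment, with the three means on top. If you need more power, extra experiments will generally help more than extra cells.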